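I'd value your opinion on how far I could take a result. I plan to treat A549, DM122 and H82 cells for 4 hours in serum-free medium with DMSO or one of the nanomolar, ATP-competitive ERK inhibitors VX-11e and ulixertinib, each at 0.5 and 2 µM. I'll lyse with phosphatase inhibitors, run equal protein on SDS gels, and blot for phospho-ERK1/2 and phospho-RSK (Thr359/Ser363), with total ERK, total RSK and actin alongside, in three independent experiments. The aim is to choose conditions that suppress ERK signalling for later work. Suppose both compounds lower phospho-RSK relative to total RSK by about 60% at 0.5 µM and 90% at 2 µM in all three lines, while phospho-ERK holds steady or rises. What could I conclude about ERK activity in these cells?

The two blots report different steps. Phospho-ERK reflects MEK phosphorylating ERK, balanced against phosphatases, whereas RSK Thr359/Ser363 reflects ERK acting on a substrate. An ATP-competitive inhibitor can block catalysis while leaving ERK phosphorylated. It also relieves negative feedback on RAF and upstream components, so steady or rising phospho-ERK is expected.

One concern is that the compounds might bind RSK directly. However, these sites are phosphorylated mainly by ERK, upstream of RSK's own catalytic activity, so occupying RSK's ATP site would chiefly affect its autophosphorylation and substrates. To explain a 90% loss here, both compounds would have to alter RSK's accessibility to ERK or phosphatases, at similar doses, in three lines. That is far less likely than inhibition of their shared nanomolar target. Needing micromolar concentrations in cells is unsurprising given competition from millimolar ATP.

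A second concern is that phospho-RSK is not a linear meter of ERK activity. Phosphatase turnover, other kinases and blot background can all influence the residual signal, especially if serum withdrawal leaves a low baseline. This limits the numerical interpretation, but it would not create a reproducible, dose-dependent fall against matched DMSO controls with total RSK accounted for.

The supported conclusion is that both compounds suppress ERK signalling to RSK in all three lines, partially at 0.5 µM and strongly at 2 µM, and the phospho-ERK result does not contradict this. Either compound at 2 µM for 4 hours is a reasonable working condition, described as reducing RSK phosphorylation by about 90% rather than ERK activity by exactly that amount. If later experiments include serum or run much longer, phospho-RSK should be rechecked under those conditions, since protein binding and feedback reactivation can weaken suppression.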